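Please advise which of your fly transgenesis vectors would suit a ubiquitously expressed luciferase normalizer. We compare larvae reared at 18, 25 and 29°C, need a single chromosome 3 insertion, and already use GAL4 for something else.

I don't supply vectors, but I'd use a mini-white attB vector such as pattB, with the alphaTub84B promoter driving luciferase directly, followed by an SV40 polyadenylation signal. Integrate it with phiC31 at attP2 on 3L, or at VK00027 on 3R if attP2 is occupied. Avoid UAS vectors such as pUASTattB, which would put your normalizer under GAL4 control.

Choose Renilla if your experimental reporter is firefly, and firefly otherwise. NanoLuc is a good alternative for very small samples. Actin5C is a reasonable second choice of promoter. Ubi-p63E is strong, but less attractive for this comparison because it is stress responsive and its transgenes can give more protein at 18°C than at 25°C. If that holds for luciferase at your site, your normalized reporter would read falsely low in the cold.

Don't assume that any of these gives equal expression at 18, 25 and 29°C. Before committing, rear larvae carrying one copy at each temperature, using at least three independent vials with matched density. Collect by developmental stage, since development takes roughly twice as long at 18°C as at 25°C. Measure luciferase per microgram of protein, with all lysates and reagents at room temperature.

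If the normalizer shifts with temperature, use it only within each temperature, expressing results relative to matched controls, and use total protein for comparisons between temperatures. Keep the raw readings too, so that a changing denominator can't pass for a reporter response.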